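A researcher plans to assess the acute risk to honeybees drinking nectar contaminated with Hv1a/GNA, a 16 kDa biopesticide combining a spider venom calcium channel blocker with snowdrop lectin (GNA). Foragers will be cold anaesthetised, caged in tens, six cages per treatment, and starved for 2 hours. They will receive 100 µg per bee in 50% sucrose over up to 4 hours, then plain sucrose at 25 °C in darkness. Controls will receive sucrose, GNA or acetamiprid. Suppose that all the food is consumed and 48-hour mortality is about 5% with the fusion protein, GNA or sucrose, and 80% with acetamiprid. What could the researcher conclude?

My first question is whether the bees really received the dose. All the food was eaten, so refusal cannot explain their survival. Group feeding makes 100 µg an average, but starved foragers feed readily and share food. Intake would have to be extremely uneven in all six cages to hide substantial toxicity, which seems unlikely. The 5% mortality on sucrose shows that chilling and caging were tolerated, while 80% with acetamiprid shows that the setup can detect an oral poison.

I then wonder whether the protein was active, since acetamiprid cannot establish that. A compact, disulphide-bonded peptide and a robust lectin are unlikely to lose most of their activity during four hours in sucrose, and nothing here suggests a faulty batch. Breakdown or poor uptake in the gut would be part of the real response to contaminated nectar, so neither would invalidate an oral test.

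Could deaths simply come later? A protein that must cross the gut may act more slowly than acetamiprid, so the conclusion belongs to the observation period. Still, this is roughly a milligram per gram of bee, with no excess mortality after two days. That gives me little reason to suspect a large hidden acute effect, although continuing to 96 hours would be sensible if deaths were rising or bees looked impaired.

I would conclude that Hv1a/GNA caused no detectable increase in 48-hour mortality, and that its acute oral LD50 in adult foragers exceeds 100 µg per bee under these conditions. About three deaths among 60 bees is far from half, though it cannot exclude a small effect. GNA alone was likewise without detectable lethal effect at the dose tested. This supports low acute lethal risk from nectar delivering doses well below that limit, while chronic, larval and behavioural effects remain separate questions.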